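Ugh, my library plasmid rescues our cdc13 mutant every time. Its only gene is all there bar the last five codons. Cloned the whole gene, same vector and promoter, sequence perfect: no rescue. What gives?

My bet is that the altered C terminus is what makes it a suppressor. Five residues can hold a localisation signal, lipid anchor site or degron, and losing them could free or stabilise the protein. With its stop codon gone, the library copy also reads into the vector, gaining a tail and a different 3' end, either of which could change activity or dose.

Sequence the whole library insert and translate across that junction to the first stop. This also checks the next possibility, a point mutation in the library copy. Less likely, the activity comes from something you left behind, such as a noncoding RNA or small unannotated ORF.

Then test four constructs on the same plates as your two plasmids and empty vector: the gene with a stop five codons early, an exact copy of the fusion protein, the whole gene with an unrelated C-terminal tag, and the library plasmid with an early frameshift in the ORF. Give the first three the same promoter and 3' UTR as your full-length clone. Spot them at the lowest temperature that stops the vector control growing.

If the clean truncation rescues, the native C terminus is holding the protein back. If only the fusion does, its tail matters. If the fusion and tagged gene both do, it's the altered end rather than one particular tail, so rescue by a tagged copy can't stand in for the wild type. If the rebuilt fusion fails, restore its downstream vector sequence to test the 3' end. If the frameshifted plasmid still rescues, map the rest of the insert by deletion.

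Until you know, treat the library copy as a mutant allele and don't call it a dosage suppressor, because the altered protein could have gained activity or be acting as a dominant negative.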